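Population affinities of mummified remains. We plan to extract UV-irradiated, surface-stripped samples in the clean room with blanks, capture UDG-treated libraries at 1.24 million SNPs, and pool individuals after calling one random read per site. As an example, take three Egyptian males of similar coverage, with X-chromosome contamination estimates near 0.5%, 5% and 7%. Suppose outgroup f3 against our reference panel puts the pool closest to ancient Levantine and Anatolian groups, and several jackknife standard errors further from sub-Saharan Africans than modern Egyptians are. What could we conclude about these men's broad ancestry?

Your two more contaminated samples are the obvious worry, since cleaning and blanks cannot exclude modern DNA already inside the tissue. With similar coverage, though, the pool contains about (0.5 + 5 + 7)/3, or 4%, contaminant. Outgroup f3 is linear in allele frequencies, so each value moves only 4% of the way towards the contaminant's own value.

Suppose the contaminant is European, and the men really had as much sub-Saharan ancestry as modern Egyptians, roughly 15 to 20%. Contamination would dilute that by less than one percentage point. Producing a gap of even five points would take roughly 25 to 30% contamination. Likewise, a 4% European contribution might swap nearly tied reference groups, but would hardly create an overall Levantine and Anatolian affinity. African contamination would work against the difference you found.

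You could conclude that these men, taken together, were closest to ancient Near Eastern groups in your panel and had less sub-Saharan affinity than modern Egyptians. The cleanest individual offers a simple cross-check, albeit with wider errors. The conclusion concerns these three men's average ancestry, and it neither establishes a fine ranking of Levant versus Anatolia nor describes all of ancient Egypt.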